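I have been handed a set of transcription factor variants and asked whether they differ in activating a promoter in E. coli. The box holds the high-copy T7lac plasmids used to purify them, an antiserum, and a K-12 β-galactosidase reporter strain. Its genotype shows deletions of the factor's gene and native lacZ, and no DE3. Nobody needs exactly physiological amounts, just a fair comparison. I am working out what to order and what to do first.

What catches my eye is how little protein this job requires. The native level may be only hundreds of molecules per cell. My reflex is to order subcloning primers because there is no T7 polymerase, but these plasmids can exceed such levels without it and still respond to IPTG. I could spend a week building something I already have.

I will therefore transform them as they are. Jumping to a purification dose could skip the useful range, so I want 0, 3, 5, 10 and 15 µM, with 100 and 1000 µM for poor expressers. I will collect everything at OD600 0.6 and probe equal amounts of total protein, with the parent strain as my native reference.

Every variant needs its own lanes, especially any altered near the N terminus, since successful purification guarantees nothing here. Then I can assign doses that equalize abundance and assay each against empty vector given the same IPTG.

This has little precedent across vectors and proteins. If my blot is blank or flat, I will order the primers.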